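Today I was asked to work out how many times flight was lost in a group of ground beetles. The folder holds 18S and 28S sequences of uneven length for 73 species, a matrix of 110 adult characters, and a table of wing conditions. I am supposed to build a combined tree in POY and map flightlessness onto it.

First I must fix the sites whose homology secondary structure establishes, loading them as prealigned with equal costs and gaps as a fifth state. Only ambiguous regions will go in unaligned, each separately, and non-homologous helices will never share a fragment. If I left whole fragments free, POY could shift bases to suit morphology, even under equal costs. Similar-looking flightless beetles might then cluster despite molecular disagreement, and I would undercount losses. Morphology can still influence the free regions, so I will also count losses on a tree from fixed sites alone.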